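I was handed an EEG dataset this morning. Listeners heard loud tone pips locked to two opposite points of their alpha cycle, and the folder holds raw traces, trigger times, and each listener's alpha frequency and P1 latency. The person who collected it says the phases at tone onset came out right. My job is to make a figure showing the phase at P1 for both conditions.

Those good onset phases won't protect my figure. If I filter in both directions, later evoked activity can seep backward and erase most of the separation by P1, and I might wrongly blame the triggers.

I'll therefore end each raw segment at P1, Fourier transform it, discard negative frequencies and double positive ones. Then I'll multiply by a causal band-pass's complex response (0.75–1.25 times alpha frequency), invert, and plot the last angle. I expect roughly opposite means, though filter lag prevents me from claiming that alpha was unperturbed.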